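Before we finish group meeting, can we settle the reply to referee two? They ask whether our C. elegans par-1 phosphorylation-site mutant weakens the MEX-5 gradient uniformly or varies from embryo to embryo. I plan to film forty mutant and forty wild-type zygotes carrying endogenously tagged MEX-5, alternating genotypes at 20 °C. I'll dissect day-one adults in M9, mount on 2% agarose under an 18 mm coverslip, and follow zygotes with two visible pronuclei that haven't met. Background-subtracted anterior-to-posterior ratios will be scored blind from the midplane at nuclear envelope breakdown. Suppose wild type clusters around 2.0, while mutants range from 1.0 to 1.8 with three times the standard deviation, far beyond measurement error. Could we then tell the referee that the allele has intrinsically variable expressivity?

The spread would be real, so the issue is whether anything besides the allele could produce it. Scoring at nuclear envelope breakdown matches stage, while alternating genotypes, fixed temperature, matched maternal age and blind scoring make drift and observer bias unlikely. The MEX-5 tag is common to both strains. M9 could stress a newly fertilized egg, but by the time two pronuclei are visible, the eggshell and permeability barrier have normally formed.

The eggshell does not, however, prevent squeezing. A zygote between agarose and a coverslip is flattened by an amount that depends on the pad, the liquid volume and nearby carcasses. These embryos meet that load before pronuclear meeting, while PAR domains and the MEX-5 gradient are still developing. Compression changes cell geometry and cortical flow, so each embryo receives a somewhat different mechanical disturbance during the process being measured.

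The tight wild-type cluster might seem to dismiss this, but wild-type polarity has reinforcing feedback that buffers such disturbances, and PAR-1 regulation is part of that feedback. A mutant with a uniform loss of buffering could turn unequal compression into ratios from 1.0 to 1.8 while wild type stays near 2.0. This is only a risk, but the proposed data cannot distinguish it from variability arising within the embryos, and more embryos mounted the same way would not settle it.

The result would therefore support saying that the gradient is weaker and more variable under these imaging conditions, but it can be said with fair confidence that it would not establish intrinsic variability. Before making that claim, film both genotypes without compression, using spacers thicker than the embryo, which is typically about 30 µm across. If the excess mutant spread persists, report variable expressivity independent of compression. If it collapses, report sensitivity to mounting.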